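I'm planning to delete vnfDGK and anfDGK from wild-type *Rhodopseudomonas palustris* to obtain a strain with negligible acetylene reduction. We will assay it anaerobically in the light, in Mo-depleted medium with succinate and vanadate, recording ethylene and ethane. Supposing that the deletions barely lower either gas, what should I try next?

You would be disabling some routes to an outcome while leaving another intact, and one can be enough to maintain it. The protein vinculin, for example, stays shut when one of its two closing contacts is weakened. Your remaining candidate is the molybdenum nitrogenase, NifDK. Its activity could make you discard perfectly good deletions.

In Mo-depleted medium with vanadate, the equivalent *Azotobacter vinelandii* mutant can retain parental ethylene output and about 0.6% ethane. It amasses NifDK, plausibly holding vanadium cofactor, so ethane needn't mean that alternative proteins survive. For your species this is only a suspicion. Verify the deletions by PCR, blot for NifDK and measure cellular Mo. Then delete nifDK in both parent and mutant. If NifDK is responsible, the triple mutant should fall to cell-free background.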